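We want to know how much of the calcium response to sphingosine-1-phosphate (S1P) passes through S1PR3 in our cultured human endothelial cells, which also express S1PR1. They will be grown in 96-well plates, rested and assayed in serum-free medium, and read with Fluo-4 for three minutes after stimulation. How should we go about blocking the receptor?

S1P in serum could desensitize the cells, but your serum-free rest takes care of that.

You will be relying on a drug's advertised selectivity, which can fail when it is taken into a different species, probably through altered receptors or poor penetration. In zebrafish embryos, for example, the S1PR3 antagonist TY52156 acts on S1pr1 at 100 µM, so drugs there must be chosen by which receptor's overexpression they rescue.

Your receptors, however, are human and directly exposed to the medium, which are the conditions under which the label was established. Choose from the mammalian literature as usual. Preincubate with TY52156 over the published low-micromolar range, add S1P, and compare the calcium peaks with those in matched vehicle wells.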